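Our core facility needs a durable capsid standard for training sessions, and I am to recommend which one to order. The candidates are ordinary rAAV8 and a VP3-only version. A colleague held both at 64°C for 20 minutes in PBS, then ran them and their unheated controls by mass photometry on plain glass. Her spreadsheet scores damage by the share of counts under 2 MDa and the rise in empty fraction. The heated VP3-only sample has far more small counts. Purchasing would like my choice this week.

My recommendation depends on whether that score measures damage, and it may mostly measure adhesion. Capsids that bind and unbind on glass can generate broad low-mass counts while intact. Above roughly 60°C, ordinary rAAV8 sticks, probably through exposed VP1/VP2 N-terminal regions, and this background fades. VP3-only capsids keep unbinding. They could therefore lose the contest even though both types melt at about the same temperature. A buffer blank lacks the capsids needed to produce the background, and an unheated control can adhere differently, so subtracting either will not rescue the score.

First I need the signed histograms for all four samples. I will count events in mirrored positive and negative capsid windows and work out U = unbinding/(binding + unbinding), which runs from near zero for sticking to about 0.5 for reversible contact. Then I will see whether the counts at 0 to 2 MDa and at −2 to 0 MDa both track U. If so, I will drop that column from the ranking. Taking one side from the other is not a validated repair.

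Next comes real damage. Heat can release genomes, so I will check whether nuclease removes any genome-sized peak. I will also request sedimentation velocity at 230 and 260 nm, especially as the background's mechanism is only inferred. An absence of slower species would make the broad counts background. Until then, they are unassigned.

The other column, empty/(empty + full), must clear the mean plus three standard deviations of an independently verified full-only control. Even then, full capsids may simply have vanished faster than existing empties. I will follow each population against spiked pBR322 on APTES-coated glass, unless we can get verified empty-free stocks. Paired runs with and without nuclease will expose capsids still carrying tethered DNA. Finally, absorbance before and after gentle centrifugation will reveal losses to large aggregates.

I will recommend whichever candidate retains more intact, full capsids. The spreadsheet alone cannot justify an order.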